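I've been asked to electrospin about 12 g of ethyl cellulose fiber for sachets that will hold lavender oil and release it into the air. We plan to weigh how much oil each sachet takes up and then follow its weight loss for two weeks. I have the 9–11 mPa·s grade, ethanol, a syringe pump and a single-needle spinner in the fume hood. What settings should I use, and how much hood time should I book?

My time depends mostly on the feed rate. At my habitual 1 mL/h, 12 g would take over 60 hours. But this polymer in aqueous ethanol spins steadily at 150 mL/h in short runs, giving about 4 g in 10 minutes. Those fibers are porous, with nearly triple the surface area. They are also thicker and somewhat weaker, which I can accept inside a sachet.

If I simply nudged the pump up until trouble appeared, I would stop too early. The cone becomes unstable and the needle clogs toward 10 mL/h, and the jet can still break off at 30. I need to go well beyond that.

1. I'll dissolve 20 g of polymer in 64 g of ethanol and 16 g of water for each batch.
2. I'll aim a 22 G needle straight down at a collector 20 cm below, since horizontal spinning barely starts the pores even at full speed.
3. With the hood near 25 °C and 40% humidity, I'll apply 15 kV.
4. I'll run 1, 30 and 150 mL/h for 10 minutes apiece, carrying on even if the second looks bad and watching for a stalled pump during the third.
5. I'll dry and weigh each deposit and examine it under the microscope. I should recover around half the polymer fed at 30 mL/h and around 80% at 150.

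Can I count on this for the whole 12 g? No, I can't. It works for this recipe in brief runs, but hours of continuous spinning are unproven, and I'll have to measure the fragrance release myself.

I'll book a day. If the fastest run gives a continuous jet and separate, bead-free fibers near 80% yield, I'll try extending it. If the mat is wet or fused, I'll recheck the recipe and try 100 mL/h, going back to slow feeding only if that fails too.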